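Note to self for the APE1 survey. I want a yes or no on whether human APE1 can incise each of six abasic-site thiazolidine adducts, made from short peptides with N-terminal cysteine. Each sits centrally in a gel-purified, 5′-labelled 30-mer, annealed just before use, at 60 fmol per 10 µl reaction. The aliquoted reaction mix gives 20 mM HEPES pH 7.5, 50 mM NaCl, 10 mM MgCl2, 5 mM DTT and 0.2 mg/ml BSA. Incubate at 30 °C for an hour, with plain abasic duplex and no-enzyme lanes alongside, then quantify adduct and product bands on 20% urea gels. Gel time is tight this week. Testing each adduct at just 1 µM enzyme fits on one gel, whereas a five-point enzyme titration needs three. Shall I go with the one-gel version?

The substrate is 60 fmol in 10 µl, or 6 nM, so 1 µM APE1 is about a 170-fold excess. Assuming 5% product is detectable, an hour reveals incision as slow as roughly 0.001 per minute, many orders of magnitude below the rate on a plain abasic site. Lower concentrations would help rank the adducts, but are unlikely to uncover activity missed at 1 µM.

That sensitivity applies only to the chosen buffer. Once the substrate is fully bound, extra enzyme cannot speed a slow later step, so neither a large excess nor a titration tests whether other conditions would permit incision. The abasic control cannot settle this either, since it is a different substrate.

Which condition matters, if any, cannot be worked out from the protocol. Experimental data on APE1, though sparse, indicate that 10 mM magnesium almost abolishes incision of a peptide thiazolidine, even with micromolar enzyme. At 0.1 mM magnesium and pH 6.8, the reaction takes tens of minutes and saturates at roughly 20 nM enzyme. A negative in the aliquoted mix would therefore be unreliable, although each of the six adducts still needs its own test.

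One enzyme concentration is enough, but the mix should be replaced. Use 30 mM HEPES pH 6.8 and 0.1 mM MgCl2, with the other components unchanged, and incubate with 100 nM APE1 for an hour at 30 °C. Keep the abasic and no-enzyme lanes on the same gel. Score loss of the adduct band beyond its blank, because free abasic DNA gives the same labelled product. Confirm positives later with a 3′ label, which shows whether the cut fragment still carries the adduct.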